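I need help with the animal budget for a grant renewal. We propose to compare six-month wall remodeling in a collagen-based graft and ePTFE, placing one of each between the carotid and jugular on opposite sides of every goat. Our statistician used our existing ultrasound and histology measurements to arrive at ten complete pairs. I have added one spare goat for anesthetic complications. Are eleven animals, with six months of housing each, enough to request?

What stands out is that every goat would have a graft emptying into each jugular. Stenosis develops near the venous junction with engineered materials and ePTFE alike, so the head would have no healthy jugular to fall back on. The resulting brain edema can force euthanasia around the first month, long before your tissue is due. Settle the design before the budget.

First, cost the project with a single graft per goat, keeping the other jugular untouched or sham-operated. Randomize material and side, balancing left and right. Have your statistician recalculate for independent groups, since ten pairs does not translate directly into ten per group. Allow for graft failures too, because the operated vein can still stenose.

Second, if pairing is indispensable, request n/(1 − p) animals, where n is the number that must finish and p is the fraction lost. Using one third as a placeholder gives 10/(2/3), or fifteen goats. Write in neurological humane endpoints and a small opening cohort observed beyond four weeks.

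Third, fund weekly imaging of the grafts and both outflow veins. Bilateral narrowing is primarily a danger to the brain and calls for prompt veterinary assessment and extra checks, even when the goat looks well and the shunts flow freely. Arrange emergency cover for seizures, blindness, ataxia, head pressing, dullness or a swollen head.

Fourth, pay for histology of the venous anastomoses and outflow veins to distinguish neointimal growth from thrombus, plus brain examination after any premature death.

Finally, commit to reporting patency across all implants. Goats that reach six months will tend to be those with the least stenosis, so their results alone will look too favorable.

Experience elsewhere is mixed, the true loss rate is poorly known, and these safeguards are untested. Include a checkpoint at which your first animals' outcomes confirm or revise the assumptions.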